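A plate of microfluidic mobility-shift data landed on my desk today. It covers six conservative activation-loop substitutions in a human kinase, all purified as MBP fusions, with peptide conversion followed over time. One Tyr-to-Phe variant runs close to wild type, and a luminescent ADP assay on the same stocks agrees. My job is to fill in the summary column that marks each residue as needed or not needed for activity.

I am tempted to write "not needed" beside that tyrosine, but both instruments sampled the same fusion protein. Their agreement says nothing about what MBP contributes. It might support a marginal fold that wild type can maintain unaided, and the same variant could be almost silent on GST. The evidence for such reversals is narrow, so I have to test this enzyme directly.

The next plate should therefore go to new formats before any new substitutions. I will prepare the variant, wild type and a kinase-dead control with MBP and with GST, side by side, and remove the tag from part of every batch. I will match molar concentrations, take the early linear slopes and measure autophosphorylation alongside. Within each format, I will subtract the dead control's slope from the other two and divide variant by wild type.

If activity survives everywhere, I can write "Phe tolerated in vitro". If formats differ by more than independent batches do, I will write "construct-dependent" and examine aggregation, stability and loop phosphorylation. Today's entry is "active as an MBP fusion, provisional", and the other five entries need their tag named too.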